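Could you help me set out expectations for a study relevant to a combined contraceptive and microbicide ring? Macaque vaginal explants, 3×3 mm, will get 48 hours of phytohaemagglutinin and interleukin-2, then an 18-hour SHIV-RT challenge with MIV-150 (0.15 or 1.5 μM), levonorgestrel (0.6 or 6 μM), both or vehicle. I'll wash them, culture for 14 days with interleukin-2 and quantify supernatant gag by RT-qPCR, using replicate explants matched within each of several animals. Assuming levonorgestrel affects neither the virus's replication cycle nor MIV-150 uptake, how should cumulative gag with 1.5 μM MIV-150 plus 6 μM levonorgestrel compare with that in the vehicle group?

Cumulative gag should be far lower than with vehicle, probably near the background from residual inoculum, and similar to that with 1.5 μM MIV-150 alone.

SHIV-RT carries HIV-1 reverse transcriptase, which MIV-150 inhibits at low nanomolar concentrations. Your dose is a large excess present throughout challenge, so few cells should become infected to seed spread after washing. On your assumptions, levonorgestrel leaves that protection unchanged.

Dead tissue would also release little virus, but mimicking this suppression would require losing most target cells. That is unlikely after 18 hours with either drug at these concentrations, and your levonorgestrel-only explants, which should resemble vehicle, would reveal any substantial damage from the hormone.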